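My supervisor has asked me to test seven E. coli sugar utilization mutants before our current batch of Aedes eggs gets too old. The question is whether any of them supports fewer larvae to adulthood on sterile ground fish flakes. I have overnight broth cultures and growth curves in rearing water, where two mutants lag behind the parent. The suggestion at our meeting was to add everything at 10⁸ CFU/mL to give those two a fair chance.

I see the appeal, but that many cells are also food. Broth-grown biomass could make up for a missing pathway, and I might wrongly clear all seven. I want the bacteria to grow on the flakes, so every strain will start near 10³ CFU/mL. For a final 40 mL, that means 400 µL of washed suspension at 10⁵ CFU/mL, checked by plating. Rations stay equal.

That dose rests on little evidence, so my first eggs go to the parent at 10³, 10⁴, 10⁶ and 10⁸, with axenic controls. I will use the lowest that works dependably and retain 10⁸ to look for rescue.

The two laggards need measuring, as do the others. I will follow CFU in water and in washed larvae through the fourth instar. If adults and bacteria are both scarce, I cannot assign a cause and will try intermediate doses. If adults are scarce despite normal counts, I have a candidate to complement. I will compare adulthood using a binomial mixed model, with random effects for independent run and flask.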